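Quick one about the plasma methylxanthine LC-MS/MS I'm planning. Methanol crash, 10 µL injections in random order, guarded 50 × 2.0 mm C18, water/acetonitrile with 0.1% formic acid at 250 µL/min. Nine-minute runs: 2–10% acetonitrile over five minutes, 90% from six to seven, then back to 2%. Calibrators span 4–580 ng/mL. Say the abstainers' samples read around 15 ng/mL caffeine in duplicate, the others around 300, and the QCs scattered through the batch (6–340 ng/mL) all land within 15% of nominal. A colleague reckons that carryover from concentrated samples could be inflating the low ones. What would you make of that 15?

Let's ride along with a caffeine molecule. It is stable through the methanol crash and the autosampler wait, and it is soluble enough to have little reason to cling to the needle. On the column it is modestly retained, and any straggler meets a minute of 90% acetonitrile, roughly two column volumes. Some could still linger in a valve, so your colleague's idea deserves a number.

To create 15 ng/mL after a 300 ng/mL sample, we need 5% carryover, whereas we would normally expect roughly 0.1% or less. Our low QCs test this directly, because they are scattered among the same samples. At 6 ng/mL, staying within 15% allows only about 0.9 ng/mL of excess, and an extra 15 would make them read 21. Carryover would also depend on the preceding injection, so randomly ordered duplicates would disagree.

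We should therefore take the 15 ng/mL as real caffeine, well above the lowest calibrator, with carryover contributing at most about 1 ng/mL and probably much less. Such traces are plausible in abstainers, from chocolate, decaffeinated drinks or the tail of earlier intake. A blank after the top calibrator would document this for your colleague.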